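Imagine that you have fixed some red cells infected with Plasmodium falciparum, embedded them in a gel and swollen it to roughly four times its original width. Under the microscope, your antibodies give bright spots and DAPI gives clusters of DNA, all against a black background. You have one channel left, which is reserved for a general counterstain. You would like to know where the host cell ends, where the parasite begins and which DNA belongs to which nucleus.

Counterstain with DyLight 488 NHS ester at 10 µg/mL, and make it up in PBS containing 3% BSA. Add it alongside your secondaries and DAPI for 2.5 hours at room temperature, protected from light, then wash and re-expand.

The chemists among you will object that albumin's amines compete for the dye. But the diluent changes which structures stand out. Leave albumin out, and you see dense organelles such as rhoptries. Put it in, and you see the red cell membrane, the parasite's plasma membrane and the nuclear envelope. Will an earlier BSA block do? No, the albumin has to accompany the dye.

Those outlines have a second use. Subtract them from your DAPI stack, and the gaps between nuclei sharpen, ready for automatic thresholding in three dimensions. That has been shown for segmented schizonts, and you should still inspect for fused, divided or eroded nuclei.

This rests on little evidence, and we don't know why it works, so don't assume you are seeing lipid. Cut a gel, stain it both ways and compare edge contrast, ignoring overall brightness.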